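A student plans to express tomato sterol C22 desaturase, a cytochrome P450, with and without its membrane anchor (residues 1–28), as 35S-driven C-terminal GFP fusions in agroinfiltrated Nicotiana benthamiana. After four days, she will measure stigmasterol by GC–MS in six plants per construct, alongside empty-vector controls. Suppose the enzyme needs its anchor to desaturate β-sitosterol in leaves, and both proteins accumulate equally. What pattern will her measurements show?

Once translated, the full-length enzyme enters the ER membrane, where it meets β-sitosterol and receives electrons from the leaf's own P450 reductase. Could GFP get in its way? The tag would have to abolish most activity to erase the difference, but it sits at the cytosolic C terminus, leaving the N-terminal anchor free to insert. P450s commonly tolerate this arrangement, and strong expression should offset a modest loss of activity. The truncated protein carries the same tag and accumulates equally but, on your premise, converts nothing.

The leaf cell, meanwhile, already contains plenty of stigmasterol and keeps making it with its own desaturase. Its response to Agrobacterium may shift that pool, but the empty-vector leaves experience the same thing. The added enzyme has roughly two to three days of strong expression in which to convert existing and newly made sitosterol, and the product is stable, so the background should limit the fold change without hiding it.

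She should see higher stigmasterol with the full-length fusion, while the anchorless fusion stays at about the empty-vector level, which will be well above zero. The increase may be modest and should be clearest in the stigmasterol to β-sitosterol ratio, available from the same GC–MS runs.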